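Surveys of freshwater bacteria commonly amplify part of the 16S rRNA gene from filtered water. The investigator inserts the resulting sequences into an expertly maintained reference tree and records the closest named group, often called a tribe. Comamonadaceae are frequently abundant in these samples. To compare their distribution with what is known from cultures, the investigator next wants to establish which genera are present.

At this resolution, the reference collection itself needs testing. Neighbouring genera differ by a handful of bases, and slight misalignment can bring the wrong references together under one name. High bootstrap values and agreement between tree programs offer no protection when all depend on the same alignment.

The tribe Lhab-A2 illustrates the consequence. It appears to comprise a true *Limnohabitans* lineage, LimD, and a separate lineage near *Polaromonas*. Even a perfect match to a reference bearing that label therefore leaves the genus open.

Begin by exporting references that span each candidate tribe. Supplement them with nearly complete genes from cultured members of all surrounding genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. If a genus is left out, its mislabelled relatives may seem to belong where they are.

The essential operation comes next. Delete the existing gaps and align the entire collection, references as well as queries, with MAFFT. Correcting the whole alignment against predicted helices is an alternative.

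Choose a substitution model from the data, such as GTR+Γ+I, and infer maximum likelihood and Bayesian trees. Do the same with the original alignment and with all sequences shortened to the surveyed region. Accept groups that keep their support across lengths once realigned. Where a tribe breaks apart, identify the part containing each query.

Then examine any diagnostic sites within the reads. The *Limnohabitans* portion of Lhab-A2 matches probes R-BT065 and Rho-BAL47, whereas the other portion matches neither. LimA also lacks the R-BT065 target, so that absence alone cannot rule out *Limnohabitans*.

Assign a genus when stable placement and available signatures agree, and otherwise give the family and database label. Lhab-A4 remains unresolved. Discuss ecology only afterwards.

The evidence for this advice comes from one bacterial group, and LimD was defined without cultures. Curated alignments are not known to be generally inferior, and family assignments rarely require this work.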